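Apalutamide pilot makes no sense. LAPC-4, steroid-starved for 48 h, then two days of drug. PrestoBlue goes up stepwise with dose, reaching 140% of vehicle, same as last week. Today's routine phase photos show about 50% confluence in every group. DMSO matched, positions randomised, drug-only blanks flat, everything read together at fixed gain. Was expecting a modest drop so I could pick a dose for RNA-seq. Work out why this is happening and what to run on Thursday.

My best bet is more resazurin reduction per cell, since confluence hasn't moved. Enzalutamide and abiraterone acetate can raise the signal without adding cells in steroid-starved prostate cancer monolayers, and cell-free blanks miss this. Apalutamide in LAPC-4 may do likewise, but that needs checking. Also, starvation leaves little androgen signalling to block, and two days is short for a growth effect, so I shouldn't have expected a drop. The alternative is extra cells hidden in LAPC-4 clumps. Agonism is unlikely with their wild-type AR.

For Thursday, using cells starved from Tuesday:

1. I'll run vehicle and 0.1, 0.3, 1, 3 and 10 µM apalutamide, with and without 1 nM DHT, in triplicate with matched DMSO.
2. At 48 hours, I'll read PrestoBlue, then fix and count Hoechst-stained nuclei in the same wells, or measure DNA if they're too clumped. Higher signal per nucleus than in the matching vehicle means more reducing activity, while 40% more nuclei means the photos misled me. If today's plate is still usable, I can check this now.
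3. I'll harvest a parallel plate at 24 hours for KLK3, TMPRSS2 and FKBP5 qPCR. DHT should induce them and apalutamide should reverse that. Induction by drug alone would send me to STR profiling and a fresh stock.

For RNA-seq, I'll take the lowest dose giving near-maximal suppression of those genes without cell loss, probably 3 to 10 µM. I'll judge cell number by counts or DNA, since PrestoBlue could mask a drop. If DHT induces nothing, I'll check the hormone and thaw an earlier passage. Any growth comparison needs about six days, with refeeding.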